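When does a total deserve the name of one ingredient? X-ray scattering can count the metal in peptide clumps formed in excess salt. Calling it all peptide-bound greatly overstates binding, probably because the clumps also accumulate salt, which subtracting a salt solution cannot remove. Any total can hide contributors that its blank lacks.

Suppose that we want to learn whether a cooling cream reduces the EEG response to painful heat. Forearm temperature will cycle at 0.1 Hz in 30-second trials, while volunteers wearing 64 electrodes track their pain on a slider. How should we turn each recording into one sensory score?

Two processes share one rhythm here, so a score collecting everything rhythmic credits both to one.

| Scattering | EEG |
|---|---|
| All metal | Fundamental plus harmonics |
| Bound metal | Heat response |
| Probable salt | Rating activity |
| Salt blank | Neighbouring frequencies |

Summing could overstate sensation, and altered slider use could pass for pain relief.

Continuous rating can add peaks at 0.2 and 0.3 Hz while barely affecting 0.1 Hz, so measure the fundamental alone. First remove brief repeating transients, which can mimic an oscillation. Then take trial-averaged log power at 0.1 Hz and subtract the mean of its two neighbouring bins. Include a harmonic only if it persists in identical runs without rating, and estimate it from those runs.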